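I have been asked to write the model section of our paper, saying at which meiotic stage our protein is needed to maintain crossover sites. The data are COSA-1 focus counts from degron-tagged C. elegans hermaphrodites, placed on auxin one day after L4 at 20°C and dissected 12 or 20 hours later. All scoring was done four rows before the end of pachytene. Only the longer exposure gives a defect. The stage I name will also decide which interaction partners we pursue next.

My first instinct is to count back one row per hour. That puts the nuclei 16 and 24 rows from the end when auxin arrived, suggesting a requirement in early to mid-pachytene. But that rule averages movement from meiotic entry onward, and nuclei slow as they go. They travel about 1.2 rows per hour early on, 0.79 from 20 rows before pachytene ends, and 0.57 over the last 12 rows. I need to retrace their path by region.

1. I take as zero the point where the rows narrow to two nuclei.
2. Going from row 4 back to row 12 accounts for 8 ÷ 0.57, or about 14 hours.
3. The 12-hour nuclei therefore started within late pachytene, at 4 + (12 × 0.57), or about row 11.
4. The 20-hour nuclei have six hours left to account for, so they started at 12 + (6 × 0.79), or about row 17.
5. To find where they actually lost the protein, I subtract the depletion lag from each exposure and repeat. A two-hour lag would give rows 10 and 15.
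6. I count pachytene rows in age-matched gonads at both onset and dissection, because the region lengthens with age, and report fractional positions against both lengths.

The window now straddles the boundary between mid and late pachytene. My first estimate would have sent us after partners that act too early.

These rates come from small samples in one background without auxin, and those for the last few rows are extrapolated. Before committing to a model, I will photoconvert about three rows of Dendra2-tagged H2B with 405 nm light, recover the worms on auxin, and image about 10 hours later. The shift of the band's center divided by elapsed time gives our own rate. I need at least five gonads per region, with biological replicates.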